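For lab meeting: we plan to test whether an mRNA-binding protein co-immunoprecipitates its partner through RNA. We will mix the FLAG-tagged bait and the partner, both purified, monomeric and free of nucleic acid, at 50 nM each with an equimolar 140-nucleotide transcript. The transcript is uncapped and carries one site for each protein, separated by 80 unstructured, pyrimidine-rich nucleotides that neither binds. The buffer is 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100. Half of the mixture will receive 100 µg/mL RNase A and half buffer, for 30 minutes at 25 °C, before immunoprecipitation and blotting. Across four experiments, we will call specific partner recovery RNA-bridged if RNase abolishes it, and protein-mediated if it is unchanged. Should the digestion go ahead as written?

My first worry is a false "protein-mediated" call, which would arise if the RNA bridge survived digestion. RNase A cuts after unpaired pyrimidines, so a poly(A) or double-stranded linker could escape it, but this linker is unstructured and pyrimidine-rich. Could the proteins shield it? They may protect their own sites, but neither binds the 80 nucleotides between them, and a single cut there breaks the tether.

Next I wonder whether the conditions are adequate. RNase A needs no metal cofactor and works well at pH 7.4 in 150 mM NaCl and nonionic detergent. Dividing 0.1 g/L by about 13,700 g/mol gives roughly 7 µM enzyme against 50 nM transcript, so 30 minutes at 25 °C should be ample.

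Could something else hold the proteins together? Contaminating DNA would resist digestion, but both preparations are free of nucleic acid. There is no cap to provide another attachment point, and monomeric proteins at 50 nM, with one site each on the RNA, give me little reason to suspect a protected aggregate.

I also have to consider the opposite error, in which RNase abolishes recovery for the wrong reason. It is a basic protein present in excess, but physiological salt weakens nonspecific electrostatic binding, and I see no particular reason for it to disrupt FLAG capture. Some RNA-binding proteins precipitate when their RNA is removed, but these two are already monomeric without it. Simple decay during the incubation would also affect the buffer-treated half, which spends the same time at the same temperature.

None of these possibilities gives me a reason to change the digestion, so I would go ahead as written. I expect RNase to abolish specific partner recovery if the transcript is the only link, which the separate binding sites make the likelier outcome, and to leave it unchanged if the proteins associate independently of RNA. I am highly confident that this treatment will cut the linker.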